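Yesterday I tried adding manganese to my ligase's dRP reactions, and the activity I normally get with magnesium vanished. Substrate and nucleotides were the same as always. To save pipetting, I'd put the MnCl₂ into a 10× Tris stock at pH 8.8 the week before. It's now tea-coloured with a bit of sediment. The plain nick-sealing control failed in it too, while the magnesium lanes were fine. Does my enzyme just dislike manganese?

Probably not. Your manganese has oxidised, so the enzyme hasn't had a fair test. At pH 8.8, Mn(II) reacts with air to form brown, insoluble Mn(III) and Mn(IV) oxides, which explains the colour and sediment. That leaves less usable metal, and the oxides can also adsorb or damage protein. The failed nick-sealing control fits this too.

Discard that stock, since filtering won't restore a known concentration. Make 100 mM MnCl₂ in water alone, without adjusting the pH, and freeze small aliquots. It should be colourless or very faintly pink. Add it to the diluted reaction just before starting, ideally in HEPES at about pH 7.5. If you want to save pipetting, put it in a 1× master mix immediately before use.

Start with the plain nick substrate and try 0.1, 0.5, 1, 2 and 5 mM manganese, because its optimum is often lower than that of magnesium and excess can inhibit. Run your usual magnesium concentration in the same new buffer so that you don't mistake a pH effect for a metal effect. If sealing returns, take the best concentration into the dRP assay.

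If fresh manganese still fails, add a lane containing both metals. Activity there suggests that manganese simply supports the enzyme poorly, whereas losing the magnesium activity points to inhibition. Should the fresh reaction turn cloudy or coloured, check for phosphate carried over with the protein, which precipitates manganese, and try less DTT. I would only conclude that the enzyme prefers magnesium after a clear solution fails across the titration.

When you return to the dRP substrate, include an EDTA lane and a no-enzyme lane with manganese. The lyase chemistry itself generally needs no metal, so score dRP removal separately from the sealed product, or a ligation failure will look like a loss of lyase activity. If your enzyme is a LigD, use a filled nick with a dangling dRP for the EDTA test, since the B. subtilis enzyme appears to need any gap filled first, which does require metal.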